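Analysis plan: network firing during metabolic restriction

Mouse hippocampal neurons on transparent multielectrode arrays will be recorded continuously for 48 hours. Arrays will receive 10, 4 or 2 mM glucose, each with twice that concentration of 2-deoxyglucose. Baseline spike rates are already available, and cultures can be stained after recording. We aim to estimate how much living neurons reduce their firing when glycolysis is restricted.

The three arms will be analysed separately. Their shared ratio does not ensure equal survival: lower-glucose mixtures are expected to kill more neurons despite carrying less inhibitor, and dead neurons also silence electrodes. Because glucose sufficient alone may be insufficient under inhibition, each arm will have its own control, with identical glucose and mannitol replacing 2-deoxyglucose. Safe limits are uncertain, so we will measure propidium iodide-positive nuclei over Hoechst-positive nuclei on every array, across independent preparations. Reduced firing will be interpreted as functional suppression only in arms without excess death.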